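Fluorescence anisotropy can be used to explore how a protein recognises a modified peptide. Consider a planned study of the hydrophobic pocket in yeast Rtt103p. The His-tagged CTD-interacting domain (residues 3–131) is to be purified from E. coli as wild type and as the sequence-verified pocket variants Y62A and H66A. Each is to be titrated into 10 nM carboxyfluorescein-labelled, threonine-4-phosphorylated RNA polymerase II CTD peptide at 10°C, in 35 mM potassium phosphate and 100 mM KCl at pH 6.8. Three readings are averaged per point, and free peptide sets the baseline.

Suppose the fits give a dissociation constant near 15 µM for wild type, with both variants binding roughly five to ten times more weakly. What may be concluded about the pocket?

Anisotropy titrations work best with a small labelled ligand, a larger soluble partner and tracer well below the dissociation constant. A short peptide at 10 nM binding a roughly 16 kDa domain meets these conditions. The weak affinity does demand concentrated protein: variant constants of 75–150 µM need several hundred micromolar to approach a plateau. Incomplete curves would blur the exact ratios, but would hardly create a fivefold shift.

Alanine scanning also assumes that the fold survives substitution. Misfolding could mimic weaker binding if 80–90% of each preparation were inactive. However, these residues line an exposed binding groove on a compact helical domain, and the assay runs at 10°C. Such extensive damage in both soluble variants is unlikely, although a circular dichroism comparison would confirm this cheaply.

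The reasonable conclusion is that Tyr62 and His66 each contribute to binding the threonine-4-phosphorylated peptide, supporting a role for the hydrophobic pocket in recognition. Each substitution costs roughly 0.9–1.3 kcal/mol at this temperature, and neither abolishes binding. The data do not show that these residues contact the phosphate or confer selectivity for that modification, which would require comparison with other peptide forms.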